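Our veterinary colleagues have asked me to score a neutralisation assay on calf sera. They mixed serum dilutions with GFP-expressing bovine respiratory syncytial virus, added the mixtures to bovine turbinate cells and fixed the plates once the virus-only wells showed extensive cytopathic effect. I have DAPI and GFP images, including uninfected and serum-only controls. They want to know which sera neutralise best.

Green area is the tempting readout, but this virus fuses and kills cells, and these plates were fixed late. Dying syncytia could have lost GFP while staying attached. I would then underestimate infection, probably most in virus-only wells, and make the sera look weak.

I therefore need to find syncytia from DAPI alone. I will segment nuclei, retain large clumps, merge close neighbours and filter the clusters by size. My cutoffs must capture hand-marked syncytia while finding almost none in equally dense uninfected or serum-only wells.

For each well, I will report nuclei, GFP area, syncytium count and cluster area per imaged area. For each infection measure, percent neutralisation is 100 × (virus-only − test) / (virus-only − uninfected), using same-plate means. A protective serum should reduce both GFP and syncytia while preserving cells.

The evidence I know for GFP loss comes from mouse hepatitis virus, so I will overlay my masks to check it here. If dark syncytia are rare, clustering adds little. It also cannot recover anything that detached.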